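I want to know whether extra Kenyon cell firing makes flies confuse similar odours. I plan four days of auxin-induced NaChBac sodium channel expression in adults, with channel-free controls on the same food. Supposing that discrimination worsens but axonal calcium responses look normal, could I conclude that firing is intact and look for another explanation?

**Best answer:** Most people would worry about auxin side effects, but your controls eat it too.

My concern is that you would infer a process from its consequence. Anything else producing that consequence can conceal a breakdown. Plants with faulty channels between cells still bleach around veins that make a silencing RNA, probably because it also travels in sap.

Your calcium likewise has another probable source, NaChBac's slow depolarisations aided by local compensation. You could therefore dismiss lost firing just when it matters.

After four days, these axons respond normally even though spiking is nearly abolished. Patch cell bodies on the day you test discrimination, and count narrow spikes during one-second steps from −40 to +100 pA. Fewer spikes than controls means suppression, whatever the axons show. Without a rig, average odour responses across all cell bodies, including non-responders.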